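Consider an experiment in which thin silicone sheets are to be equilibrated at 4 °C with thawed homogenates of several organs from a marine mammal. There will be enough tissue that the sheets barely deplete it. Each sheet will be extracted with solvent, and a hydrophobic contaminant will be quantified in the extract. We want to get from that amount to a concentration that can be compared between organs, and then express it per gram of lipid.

Begin with what the solvent extracts. A sheet leaves the tissue holding contaminant in two places: the polymer, and the lipid that the polymer has absorbed.

Let the initial sheet mass be m and the polymer concentration be C. The polymer then holds mC.

Let the sheet gain a fraction f of its mass. Provided that this gain is lipid at equilibrium, it has mass mf and concentration KC, where K is the lipid/silicone partition coefficient. It therefore holds mfKC.

The blank-corrected amount in the extract is the sum:

A = mC + mfKC = mC(1 + Kf).

Rearranging gives C = A / [m(1 + Kf)], and the lipid-based concentration is KC.

The obvious estimate, A/m, is thus too high by a factor of 1 + Kf. Use a compound-specific K where possible. A rough substitute is 23, except for hexachlorocyclohexanes. At that value, a typical gain of about 1% would add 23%.

In a ratio between organs, the factor cancels only when their gains are equal. Yet sheets gain about half as much in brain as in kidney. On the assumptions above, ignoring this raises the kidney-to-brain ratio by roughly 7%. Predicting f from fat content points the wrong way, since brain is the fattier organ. A pooled f suffices only when differences in Kf are small beside the contrast sought.

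So f must be measured. Weigh the clean, dry sheet on a microbalance. After exposure, wipe it, rinse briefly with water, dry and reweigh. Then f = (final mass − m) / m.

The algebra is only as good as that measurement. For each organ, use triplicates and blanks to check that the gain exceeds weighing noise and equals the blank-subtracted extractable lipid. When both hold, start by inserting each sheet's own f. When the gain is lipid but noise dominates single sheets, insert the organ mean.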